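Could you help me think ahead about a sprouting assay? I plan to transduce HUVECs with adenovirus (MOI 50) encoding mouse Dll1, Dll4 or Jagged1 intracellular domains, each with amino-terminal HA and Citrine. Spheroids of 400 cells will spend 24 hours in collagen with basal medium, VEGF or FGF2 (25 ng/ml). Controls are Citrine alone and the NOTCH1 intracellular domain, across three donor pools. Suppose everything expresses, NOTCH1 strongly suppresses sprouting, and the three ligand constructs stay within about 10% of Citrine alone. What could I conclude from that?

A negative result here depends on whether the constructs could have acted. Citrine, at about 27 kDa, is larger than these ligand tails and could obstruct a binding partner. To explain the result, however, it would have to almost abolish the activity of three different domains despite strong overexpression. It sits at the amino terminus, where the membrane anchor normally lies, leaving the carboxy-terminal PDZ-binding motifs free. These tails are also largely flexible, and the fusions should be small enough to enter the nucleus. Tag interference is therefore possible but unlikely to hide a strong effect, although the NOTCH1 control cannot formally exclude it.

The assay could also lack room to show a change. That concern is well covered: basal medium allows stimulation to appear, VEGF and FGF2 allow inhibition to appear, and NOTCH1 demonstrates that an adenovirally delivered intracellular domain can suppress sprouting within this time. Citrine alone accounts for transduction and fluorescent protein expression.

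The reasonable conclusion is that overexpressed soluble Dll1, Dll4 and Jagged1 intracellular domains have no substantial effect on basal, VEGF-driven or FGF2-driven HUVEC sprouting under these conditions. This argues against the released tails being strong regulators of sprouting comparable to activated NOTCH1. It leaves open effects of around 10% or less, roles of the tails within full-length membrane ligands, and functions in vessels in vivo. The constructs should be described as tagged mouse domains, but the experiment needs no redesign to support that conclusion.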